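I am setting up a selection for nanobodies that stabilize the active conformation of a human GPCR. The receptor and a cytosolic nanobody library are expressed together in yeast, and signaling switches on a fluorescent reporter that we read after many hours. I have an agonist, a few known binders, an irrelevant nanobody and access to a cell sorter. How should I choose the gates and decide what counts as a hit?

Most people would first collect dim cells, reasoning that a nanobody in the G protein pocket must inhibit. That can discard the best binders. Human receptors often reach the yeast surface inefficiently, and a stabilizer can apparently chaperone them. Below reporter saturation, use this rough guide:

Output fold change ≈ surface receptor fold change × fraction of signaling retained per receptor.

Either factor can dominate. Some pairs give twofold to more than tenfold higher agonist-driven output with unchanged basal signal, while others lose the response. Measuring the direction first therefore matters most.

1. Express the known binders and the irrelevant nanobody in the library format, and titrate agonist. Subtract background and calculate binder-to-control ratios separately at zero and maximal agonist.
2. If the benchmarks enhance, collect the bright tail with agonist. Put the cutoff where benchmark cells are most enriched over controls, then loosen it to retain twofold enhancers. If they inhibit, collect dim cells. If you have no usable benchmark, keep both tails separately.
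3. Counter-sort enhancers without agonist, keeping cells at control baseline to remove constitutive activators.
4. Retransform individual clones. Call an enhancer a hit if its maximal output is reproducibly higher and its basal output is unchanged. Start with a twofold threshold and adjust for control variability.
5. Measure surface receptor with and without nanobody. One way is to put a small luciferase fragment on the receptor's extracellular end and anchor its complement in the periplasm. Surface gains should track signaling gains, and the irrelevant nanobody should do nothing.
6. Confirm specificity with an unrelated receptor and conformational preference with an agonist-affinity shift, since brightness proves neither.

The evidence for enhancement is narrow, chaperoning is supported by correlation, and this sorting scheme has not been tested on a library. Enhancement may fade if the receptor already traffics well or the binder is introduced acutely, so remeasure direction and magnitude for each construct.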